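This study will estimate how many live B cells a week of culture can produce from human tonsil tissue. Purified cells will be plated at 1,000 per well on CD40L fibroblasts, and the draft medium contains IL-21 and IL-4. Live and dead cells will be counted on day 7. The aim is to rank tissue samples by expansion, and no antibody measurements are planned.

The draft medium risks understating expansion. In human blood B cells on CD40L feeders with IL-21, IL-4 decreases both survival and cell output. That effect is untested in tonsil cells, so we will treat IL-4 as a possible cost, which a study with no IgE endpoint has no need to accept.

Fold expansion will be live B cells divided by 1,000, and viability will be live B cells divided by live plus dead. Samples will be ranked on day 7 expansion in 10 ng/mL IL-21, with IL-4 removed from the recipe.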